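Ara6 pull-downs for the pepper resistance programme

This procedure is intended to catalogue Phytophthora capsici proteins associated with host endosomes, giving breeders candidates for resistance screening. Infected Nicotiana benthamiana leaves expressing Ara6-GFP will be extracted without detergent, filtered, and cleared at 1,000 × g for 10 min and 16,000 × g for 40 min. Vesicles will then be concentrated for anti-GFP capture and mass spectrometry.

1. Spin for 1 h at 30,000 × g and save the pellet. Tagged P. infestans RXLR effectors co-purify mainly from it, as would be expected if they occupy larger compartments.
2. Spin the supernatant for 1 h at 100,000 × g. This pellet yields those effectors weakly, but P. capsici proteins need not follow suit.
3. Capture each pellet separately and compare eluates from equal tissue amounts. Crude pellets can both contain bait and effector yet perform unequally.
4. Submit both eluates, since the catalogue needs everything recoverable.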